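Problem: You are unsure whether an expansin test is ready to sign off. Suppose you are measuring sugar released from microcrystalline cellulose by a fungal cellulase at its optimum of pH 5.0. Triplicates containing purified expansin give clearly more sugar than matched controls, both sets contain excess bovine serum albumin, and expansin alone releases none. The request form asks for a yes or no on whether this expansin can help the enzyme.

An expansin's benefit can vary with pH and need not peak where the enzyme does. EXLX1, for example, stimulates cellulose grafting by Equisetum HTG on both sides of that enzyme's optimum, but insignificantly at the optimum itself. Testing about one unit to either side therefore matters when the optimum shows nothing, or when you want the best conditions. Here you already see enhancement, and only a yes or no is required. No result at another pH could undo that answer. Enter yes, state that the assay ran at pH 5.0, and sign off.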